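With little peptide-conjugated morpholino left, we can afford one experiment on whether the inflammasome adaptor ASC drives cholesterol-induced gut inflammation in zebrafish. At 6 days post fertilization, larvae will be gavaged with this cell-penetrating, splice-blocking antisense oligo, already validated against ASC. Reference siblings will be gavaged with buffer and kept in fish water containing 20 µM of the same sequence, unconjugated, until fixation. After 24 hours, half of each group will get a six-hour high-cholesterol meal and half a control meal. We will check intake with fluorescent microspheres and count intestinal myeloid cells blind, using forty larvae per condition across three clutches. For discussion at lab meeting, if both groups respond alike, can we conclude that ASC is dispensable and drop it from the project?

A similar response in both groups is informative only if they differ in how much ASC they have. Before getting to that, we can set aside feeding and handling. Both groups are gavaged, the microspheres would expose unequal intake, and forty larvae per condition across three clutches, counted blind, should reveal a substantial effect.

The reference treatment is harder to accept. Unconjugated morpholinos cross membranes poorly, which makes the bath look inert. But at six days, larvae have an open gut and swallow the surrounding water, and their intestine contains highly endocytic enterocytes that take up large molecules. Morpholinos resist nucleases, so the oligo can accumulate during roughly thirty hours of continuous exposure. At 20 µM, each nanolitre swallowed holds about twelve billion molecules, so even inefficient escape from endosomes could alter splicing in the very tissue we are studying. We cannot say how much would escape, but we could be comparing two knockdowns. If ASC is essential, both groups might then show equally blunted inflammation, and we would discard the right gene.

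What if both groups instead respond strongly to cholesterol? Shared knockdown would be a less likely explanation, but incomplete depletion would remain. Blocking splicing stops new protein from being made without removing what already exists, and validation of the oligo does not by itself establish that enough gut ASC disappears within 24 hours of gavage.

So we could not drop ASC on the strength of matching responses in this design. I am confident that the reference is unsafe, though unsure how much knockdown it would suffer. We should run the experiment with buffer-gavaged siblings kept in oligo-free water, and check ASC protein in the guts of a few larvae from each group at mealtime. Neither change needs much conjugate. If ASC is clearly depleted and cholesterol still recruits myeloid cells equally well in both groups, we will have reasonable grounds to move it down our list.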